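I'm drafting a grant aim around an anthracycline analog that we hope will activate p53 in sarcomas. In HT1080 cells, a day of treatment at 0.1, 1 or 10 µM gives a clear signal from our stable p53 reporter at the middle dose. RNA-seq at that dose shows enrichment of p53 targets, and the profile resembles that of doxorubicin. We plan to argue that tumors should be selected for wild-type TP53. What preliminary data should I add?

Your aim needs evidence that the response requires p53. Some anthracyclines evict histones, and such chromatin damage can switch on a reporter and p53 target genes without p53, probably because stress promoters hold paused polymerase behind easily displaced nucleosomes. Doxorubicin damages both DNA and chromatin, so the resemblance cannot settle this.

1. Make the central experiment a comparison of parental cells with a pool of TP53-knockout clones, measuring the reporter and target transcripts in each. Verify the knockout by blotting drug-treated cells, where p53 would be easy to see. Dominant-negative p53 can corroborate the result.

2. Run bleomycin, which spares nucleosomes, and expect reporter induction only in parental cells. Run aclarubicin as the chromatin-damage control, and expect induction in both.

3. Replace your tenfold dilutions with steps of twofold or less. The response may be bell-shaped, with a peak only about threefold wide. Use ethynyl uridine labeling to detect changes in overall transcription.

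4. Express signal per cell, then calculate both treated/vehicle and treated minus vehicle for each genotype. The knockout baseline may be hundreds of times lower, so make sure it exceeds background and do not compare ratios alone.

5. Claim p53 dependence where knockout eliminates induction. Whatever survives is a p53-independent component, though individual genes may still rely partly on p53.

6. If induction survives, look for loss of the micrococcal nuclease ladder or of chromatin-bound histones. Measure comet tails, γH2AX and p53 phosphoserine 15 in parallel, expecting little change if only chromatin is damaged.

This behavior is documented in only a few human lines, and findings elsewhere are mixed, so see whether it holds for your analog before basing tumor selection on these readouts. For now, the proposal should describe increased reporter activity and target expression whose dependence on p53 has yet to be tested.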